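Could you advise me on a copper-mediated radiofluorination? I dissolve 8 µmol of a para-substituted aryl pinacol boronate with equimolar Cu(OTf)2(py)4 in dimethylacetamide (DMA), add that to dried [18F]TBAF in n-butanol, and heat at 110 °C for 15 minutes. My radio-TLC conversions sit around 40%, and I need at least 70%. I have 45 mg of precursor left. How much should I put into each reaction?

The usual response is to raise the loading until conversion is acceptable, but that may spend precursor to compensate for your mixing order. Your copper never has time alone with the fluoride. Giving it that time can roughly double conversion when boronate is scarce, perhaps by forming a copper–fluoride complex that eases transmetalation.

Stay at 8 µmol for now, and make separate solutions of the copper in 100 µL DMA and the boronate in 300 µL DMA. Take up the dried [18F]TBAF in 200 µL n-butanol, add just the copper, and stir for 5 minutes at room temperature. Then introduce the boronate, heat as before, cool, and quench with 1 mL water.

Alternate this with your present procedure for a few runs each, since the benefit is not established across substrates and five minutes is only a working value. If conversion clears 70%, reduce boronate and copper together for as long as it stays there. Keep the stir in every loading run, because a curve obtained without it can overstate what you need.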